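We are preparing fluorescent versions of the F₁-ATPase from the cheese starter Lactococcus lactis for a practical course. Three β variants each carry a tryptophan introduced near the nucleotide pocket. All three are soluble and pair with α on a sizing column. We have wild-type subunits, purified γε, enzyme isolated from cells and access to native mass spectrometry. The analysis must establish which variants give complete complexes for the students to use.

Each variant will be accepted only on direct evidence of α₃β₃γε. Pairing with α is insufficient, because a small change at the nucleotide site, whether a substitution or an analogue such as AMP-PNP, can spare early assembly yet prevent stable addition of the third pair. Support for this is limited and varies among labs, so it must be tested in Lactococcus.

1. Screen wild type with ATP, ADP, ATPγS, AMP-PNP and no nucleotide. Combine α, β and γε at 3:3:1 for an hour at 4 °C, with nucleotide and MgCl₂ at 2 mM each.

2. Repeat for every variant with ATP and with any other ligand the class will use for assembly. A pass does not transfer between ligands.

3. Predict M(γε) + n[M(α) + M(β)] for n = 1 to 3, counting tags and substitutions and listing forms without ε.

4. Record gentle spectra in ammonium acetate with magnesium and nucleotide, and note each sample's highest n. Accept a shortfall only if wild type with ATP reaches three under identical conditions.

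5. Recheck failures by size exclusion, since fragile complexes can disappear during measurement. Assay passing variants against cell-derived enzyme, since correct mass does not guarantee activity.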